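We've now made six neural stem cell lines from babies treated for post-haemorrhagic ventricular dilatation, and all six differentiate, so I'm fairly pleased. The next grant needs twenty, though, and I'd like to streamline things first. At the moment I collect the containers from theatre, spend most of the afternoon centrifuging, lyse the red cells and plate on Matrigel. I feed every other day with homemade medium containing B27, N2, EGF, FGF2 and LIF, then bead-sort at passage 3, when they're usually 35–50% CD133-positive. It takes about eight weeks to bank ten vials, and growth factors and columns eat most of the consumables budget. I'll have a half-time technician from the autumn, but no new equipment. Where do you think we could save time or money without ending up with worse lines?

Your biggest saving is probably to stop spinning everything. Ask theatre for the first 20 mL or so of CSF, before irrigation, in its own tube. It takes one ten-minute spin and can be plated without lysis, with a medium change at 24–48 hours. In preterm cases it also tends to give more CD133-rich cultures than washout, so pooling may be lowering your purity. Total yield is less certain, so run both separately for three donors, comparing CD133, differentiation and time to ten vials before switching.

If those cultures reach about 60% positive, try omitting the sort, keeping columns for lines that miss a preset threshold.

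Next, test Monday, Wednesday and Friday feeds, and medium without LIF, on two established lines, changing one thing at a time. Keep EGF and FGF2, but buy in bulk and freeze single-use aliquots. Thermostable FGF2 helps if weekends prove a problem.

Give the technician medium batches, feeding and banking, and retain mycoplasma and karyotype checks.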